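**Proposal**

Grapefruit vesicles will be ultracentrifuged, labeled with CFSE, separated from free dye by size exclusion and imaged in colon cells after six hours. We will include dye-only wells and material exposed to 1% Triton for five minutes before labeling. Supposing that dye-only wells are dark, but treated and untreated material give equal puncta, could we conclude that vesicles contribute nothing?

**Review**

Most readers will suspect dye carryover, but dark dye-only wells would answer that.

My concern is that the inference takes destruction for granted. A measurement can persist on whichever fraction withstands a treatment. Collagen IV, for instance, stays conspicuous in mass spectra after collagenase digestion, probably because its end domains escape the enzyme.

Here the dye needs only protein, and the column needs only a large particle. If either vesicles or aggregates emerge after Triton, both samples could look alike, and you might abandon a carrier that really enters cells.

So the conclusion would not follow. With tumor vesicles, this brief treatment can leave fluorescence near untreated levels, for reasons still unknown. I suspect the same of grapefruit material, but it needs testing. Please compare both eluates by particle counting, fluorescence and electron microscopy. Persisting bilayers would indicate incomplete lysis, while fluorescent particles lacking them would suggest aggregates and justify a density gradient. Until then, claim only that labeled material associates with cells.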